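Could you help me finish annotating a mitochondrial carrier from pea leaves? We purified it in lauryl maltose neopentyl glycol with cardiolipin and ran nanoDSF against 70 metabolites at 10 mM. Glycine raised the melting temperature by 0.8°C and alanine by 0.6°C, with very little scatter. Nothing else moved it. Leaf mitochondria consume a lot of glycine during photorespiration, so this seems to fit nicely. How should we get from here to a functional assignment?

A quick assignment would label this a glycine carrier on evidence that a carrier of something quite different could also produce. At only 10 mM, glycine and alanine can nonspecifically add about half a degree to one degree to a detergent-purified carrier's melting temperature (Tm). Low scatter shows that your shifts are real, but two similar molecules can share a general stabilizing effect. They may lead the list simply because the true substrate was missing from your library.

The decisive experiment is to change the protein.

1. Purify several family members with established, unrelated substrates, such as the phosphate, ADP/ATP and dicarboxylate carriers. Match your buffer, detergent and cardiolipin as closely as they tolerate.
2. Melt these and the pea protein with no additive and with each amino acid at 10 and 50 mM. A larger shift at 50 mM settles nothing alone, because nonspecific effects can also grow with dose.
3. Calculate ΔTm = Tm(with compound) − Tm(without compound), using each protein's own baseline. Estimate the error from independent preparations.
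4. Compare the proteins at each concentration. Pursue a compound that stabilizes yours while the others stay within error. If they rise similarly, regard it as probably nonspecific. Glycine carriers do exist, so a response well above the others still merits attention.
5. Test any surviving candidate for transport in liposomes, since a selective shift supports only binding. If reconstitution fails, seek support from mutant plants or metabolomics.

Until then, describe the shifts as compatible with nonspecific stabilization, and leave photorespiration out of the annotation. If neither proves selective, report no convincing candidate and widen the library.

This effect is documented for only a few mitochondrial carriers, and its mechanism is unknown. Your comparison proteins will show how large it is under your conditions.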